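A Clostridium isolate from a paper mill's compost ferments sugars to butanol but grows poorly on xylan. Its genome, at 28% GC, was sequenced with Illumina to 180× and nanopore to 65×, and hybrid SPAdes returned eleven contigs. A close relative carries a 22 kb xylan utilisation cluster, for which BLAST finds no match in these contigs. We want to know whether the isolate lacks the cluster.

Start from how a gene reaches a contig. Illumina sequencing can underrepresent DNA of extreme base composition, even in deep PCR-free libraries. Hybrid SPAdes builds its graph from those reads and uses long reads mainly to choose paths through it. Sequence missing from the graph can therefore stay missing, so an empty BLAST result means either "not in the cell" or "not assembled".

Separating these requires evidence independent of that graph. Hence, assemble the nanopore reads alone with Canu. Residual indels break genes, so polish with Pilon and compare the assemblies by nucleotide alignment.

Let L and H be the long-read and hybrid lengths, excluding contaminants and duplicated ends. The size excess is (L − H) / H. Extra sequence with normal nanopore depth but little Illumina depth points to library bias.

Since either assembler can err, also map raw nanopore reads to the relative. Conclude absence only if both they and the long-read assembly lack the cluster.

Losses can pass a tenth of a very GC-rich genome, while hybrids at 30–68% can be nearly complete. Evidence is thin and laboratories disagree, so measure the excess for this AT-rich isolate.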